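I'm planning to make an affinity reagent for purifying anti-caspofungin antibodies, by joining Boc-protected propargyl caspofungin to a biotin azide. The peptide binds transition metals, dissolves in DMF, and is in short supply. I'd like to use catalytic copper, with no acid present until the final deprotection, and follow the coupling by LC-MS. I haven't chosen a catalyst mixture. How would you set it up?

Best answer: People often fear losing the Boc groups early, but these are removed by acid, and your coupling contains none.

Choose your mixture around the fact that the substrate has its own affinity for metals. When a reactant can grip a catalyst that it greatly outnumbers, very little catalyst may be left to do the work. Masking the most obvious binding groups needn't help if weaker ones can act together.

In caspofungin, the obvious groups are the amines, and the weaker ones are the closely spaced hydroxyls and amides. Plain copper and ascorbate could leave your scarce alkyne unreacted.

In other words, Boc protection is no assurance. This peptide can still give no product without a ligand, probably through copper sequestration. Some labs do label it successfully, and the outcome may depend on the azide, so check yours on a small portion. Use 2,2′-bipyridine in that very first reaction.

Dissolve the alkyne at about 8 mM in DMF with two equivalents of azide, under argon. Add premixed copper(I) iodide and bipyridine, then sodium ascorbate. I'd try 0.2, 0.2 and 0.4 equivalents, which are guesses. Look for the combined mass after two hours, including the doubly charged ion, and heat to 60°C if conversion lags. If it stays stuck, compare small reactions with more copper-bipyridine, or with THPTA or TBTA, whose value for this substrate you would have to establish.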